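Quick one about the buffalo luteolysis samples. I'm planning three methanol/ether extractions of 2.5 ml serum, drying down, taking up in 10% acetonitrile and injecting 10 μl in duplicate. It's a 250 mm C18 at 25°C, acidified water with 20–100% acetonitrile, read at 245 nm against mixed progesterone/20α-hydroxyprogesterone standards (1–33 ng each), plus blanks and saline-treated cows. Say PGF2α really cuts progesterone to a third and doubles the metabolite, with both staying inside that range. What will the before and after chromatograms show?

Both steroids carry the same conjugated ketone, so they absorb similarly at 245 nm. Could they interfere when run together? The metabolite has a hydroxyl in place of the C20 ketone, which should separate them comfortably on a 250 mm C18 gradient. Shifting each other's retention would take column overload, typically micrograms or more, far above your 33 ng. Mixed standards should therefore behave like single ones, and injecting each alone will confirm the order.

The solvents deserve a look too. Ether can bring stabiliser or peroxides and leach absorbing material from plastic, while 10% acetonitrile may leave some steroid on the tube wall or in the lipid residue. Fresh ether, glass tubes and thorough mixing keep these effects modest, and blanks taken through the extraction will reveal added peaks. Losses should be similar before and after treatment, lowering absolute amounts while preserving the ratios. To hide your changes, recovery would have to differ two- to threefold between time points, and nothing here suggests that.

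You should see two resolved peaks well into the gradient, with 20α-hydroxyprogesterone normally eluting before progesterone. After PGF2α, retention times will be unchanged, the progesterone area will fall to about a third, and the metabolite area will roughly double, raising the metabolite-to-progesterone ratio about sixfold. Saline-treated cows should change little, and blanks should have no peak at either position. Keep the reconstitution volume small and constant, since it sets how much of the extract each 10 μl contains.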